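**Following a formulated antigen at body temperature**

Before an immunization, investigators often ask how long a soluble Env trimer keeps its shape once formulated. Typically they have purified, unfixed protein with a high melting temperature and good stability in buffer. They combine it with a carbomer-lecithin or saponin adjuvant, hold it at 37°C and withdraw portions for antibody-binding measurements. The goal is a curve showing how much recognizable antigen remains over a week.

Each point on this curve comes from epitopes that have survived both warmth and adjuvant, and the adjuvant can outweigh thermostability. Saponin leaves around half the binding after seven days. Carbomer-lecithin can leave nothing detectable after three, with apex and CD4-binding-site recognition disappearing together. A schedule built for slow opening therefore misses the decay. For carbomer-lecithin, sample at 0, 2, 6, 12, 24, 48 and 72 hours, and divide each antibody's response by its own untreated starting value. Evidence is limited to a few trimers, so pilot the actual mixture.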